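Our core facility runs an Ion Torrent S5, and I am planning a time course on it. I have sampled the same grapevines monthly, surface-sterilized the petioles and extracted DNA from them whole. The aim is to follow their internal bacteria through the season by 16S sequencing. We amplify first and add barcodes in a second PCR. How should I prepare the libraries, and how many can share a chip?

Sequence a small pilot with 799F/1193R and gel selection before deciding how to fill a chip. Petiole DNA is mainly grape, and universal primers copy its organelle genes whichever instrument reads the products. This V5–V7 pair disfavors chloroplasts, and the longer mitochondrial amplicon can be left behind in the gel. Make sure your read length covers the bacterial product.

The approach works almost completely in some hands and leaves upwards of 90% host in others, so count your own bacterial fraction. Band size won't reveal chloroplast carryover.

If grape reads remain abundant, design an oligo against the rRNA gene of each organelle you find. You want a perfect match to your cultivar, poor matches to bacteria, a melting temperature above the primers' and a nonextendable 3′ C3 spacer. Add these during the first amplification, trying a five- to tenfold excess over primer and optimizing alongside annealing temperature. Retain the gel step. Test about three extracts both ways, with a blank, for enrichment and taxon dropout.

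For loading, divide the bacterial depth at which rarefaction levels off by your worst bacterial fraction. Give every sample at least that many filtered reads, and use the same protocol all season.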